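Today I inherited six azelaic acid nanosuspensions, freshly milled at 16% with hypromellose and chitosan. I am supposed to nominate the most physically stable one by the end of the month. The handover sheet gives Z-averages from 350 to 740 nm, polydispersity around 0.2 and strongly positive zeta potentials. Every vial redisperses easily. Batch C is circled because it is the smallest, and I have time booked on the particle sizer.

I need to book the microscope too. Azelaic acid dissolves appreciably in water, so the finest particles could be feeding needles already. That makes C my first suspect, particularly once it is warm. The sizer could miss a few settling crystals, and good charge and redispersion only reassure me about clumping and caking.

Today I will shake each vial and photograph ten fields of undiluted sample at 200× and 500×, keeping the slides wet. Any needle over 2 µm makes that batch an initial failure, excluded from the storage analysis. The rest will spend ten days sealed at room temperature and 40 °C before I look again. I will size them alongside, using drug-saturated diluent filtered at 0.1 µm, but needles will overrule any number.

I will nominate a needle-free batch, even if it is coarser, and confirm it in independent preparations and the final vehicle. If all six fail, I will try gentler milling and more hypromellose. I have no dependable size cutoff, and ten days cannot give me a shelf life.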